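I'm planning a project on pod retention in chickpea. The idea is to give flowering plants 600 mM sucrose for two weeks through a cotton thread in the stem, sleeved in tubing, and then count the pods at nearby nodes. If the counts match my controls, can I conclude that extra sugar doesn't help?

Only if you show that the sugar got in. Make about 3% of it ¹³C-sucrose, then compare stem enrichment on days four and eight with plants fed water the same way. Sample pods too if you want to claim it reached them.

The concern comes from roses, where evaporation turns feeds of 300 mM and up into crystals along the thread despite protection. How much delivery suffers, if at all, remains open.

For chickpea, run a few sleeved threads for the full fortnight, including some with 200 mM sucrose, and then examine their entire length. Crystals are your cue to use a leaf's central stalk, the rachis. Trim the leaf to its two basal leaflets and immediately submerge the cut end in a supported 1.5 mL tube of feed. Top it up, and after a week cut off another 0.5 cm and reimmerse it. Give each route its own mannitol control.

Keep the threads if they stay clear, switch to the rachis if they don't, and include the label either way.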